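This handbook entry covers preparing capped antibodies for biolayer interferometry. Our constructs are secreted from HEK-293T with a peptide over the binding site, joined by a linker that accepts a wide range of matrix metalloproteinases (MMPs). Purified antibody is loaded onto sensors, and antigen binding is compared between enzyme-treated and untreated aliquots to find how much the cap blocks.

Most people would use the standard cells and add marimastat. Expect residual binding if you do. HEK-293T expresses MMP-2, -11, -15, -16 and -17, can uncap most of a susceptible product, and is only partly restrained by inhibitor.

1. Make a companion antibody with a 3C protease linker of equal length. If only the MMP version binds untreated, host cutting is likely. If both bind, fix the cap.

2. For fully capped material, use a sequence-confirmed knockout of all five genes. This matters most, because purification cannot repair a cut linker.

3. Compare uncapped antibody yields with parental cells to exclude a poorly producing clone.

4. Transfect near 70% confluence, feed Opti-MEM at 24 hours, and collect at 48 hours, so batches are comparable.

5. Normalize responses to sensor loading and calculate (untreated − mock)/(uncapped − mock). This should match the companion, while digestion should restore roughly uncapped binding.

6. Blot each new construct before digestion, looking for a shortened chain. Check this yourself because the limited evidence concerns membrane protein, and other groups have had mixed outcomes.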